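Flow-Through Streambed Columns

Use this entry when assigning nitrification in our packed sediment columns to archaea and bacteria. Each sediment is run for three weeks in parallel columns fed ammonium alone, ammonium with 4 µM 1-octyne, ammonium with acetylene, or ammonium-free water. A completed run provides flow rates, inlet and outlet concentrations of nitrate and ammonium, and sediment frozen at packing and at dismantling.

Most people first call the octyne column's output archaeal, trusting the continuous feed. However, renewing octyne does not guarantee that sediment bacteria stop working.

1. Calculate production as flow multiplied by the nitrate increase, because sediment nitrogen release obscures ammonium consumption.
2. Count both groups' amoA before and after every treatment. This is the essential check, since bacterial growth with nitrate production under octyne indicates escape.
3. Try additional doses when columns are available, because evidence on escape is limited and its cause is unknown.
4. Where bacteria escaped, fit all feeds jointly, accounting for inflow and outflow. Model each group's oxidation as cell number times an ammonium-saturating rate per cell, and its growth as yield times oxidation minus decay. Set oxidation to zero under acetylene, and multiply bacterial oxidation under octyne by a fitted fraction.
5. Estimate that fraction afresh for each sediment, because unequal inhibition can resemble an ecological difference.
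6. Take shares from the integrated uninhibited rates. If inhibition went unchecked, record "octyne-resistant nitrification" and note that bacteria may have contributed.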